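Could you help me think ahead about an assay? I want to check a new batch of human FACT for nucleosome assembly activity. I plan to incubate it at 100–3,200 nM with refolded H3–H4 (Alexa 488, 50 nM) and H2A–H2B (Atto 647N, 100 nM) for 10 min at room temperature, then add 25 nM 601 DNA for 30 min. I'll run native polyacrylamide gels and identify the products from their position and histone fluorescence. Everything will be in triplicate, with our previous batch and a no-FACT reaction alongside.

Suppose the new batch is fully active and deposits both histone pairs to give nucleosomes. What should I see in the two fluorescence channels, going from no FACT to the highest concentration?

You should see a discrete band at the nucleosome position that carries both Alexa 488 and Atto 647N, is faint or absent without FACT, and strengthens in both channels as FACT increases, eventually levelling off. The new batch should track the previous one across the titration.

Without FACT, histones mixed directly with DNA at ordinary assay salt mostly form aggregates, so expect signal in the wells, smearing or poor recovery, with perhaps a little spontaneous assembly. At 100 nM, FACT is only about equimolar with H2A–H2B, so the improvement may be modest. From several hundred nanomolar upwards, more of the histones are chaperoned and the band should build until your 25 nM DNA or the available histone becomes limiting.

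In the 488 channel, you may also see tetrasomes and hexasomes. In the 647 channel, tetrasomes will be invisible, and hexasomes will have roughly half the nucleosome's 647-to-488 ratio, although energy transfer between the dyes can shift this. Expect slower FACT–histone complexes too, particularly in the 647 channel, because you have spare H2A–H2B. At the highest concentrations, FACT may hold some material in those slow bands, so a slight dip in free nucleosome that both batches share would not indicate a fault.

Could histones simply stuck to DNA pass for nucleosomes? They would have to form a sharp band with the right mobility and both labels, and become more abundant with FACT. Nonspecific complexes vary in composition and tend to smear or stay in the well. They also form most readily in your no-FACT lane, and a chaperone suppresses them. With 601 DNA favouring a defined wrapped particle and your previous batch alongside, position and fluorescence are sufficient for this check. Similar two-colour band intensities over the rising part of both titrations would mean the new batch is good to use.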